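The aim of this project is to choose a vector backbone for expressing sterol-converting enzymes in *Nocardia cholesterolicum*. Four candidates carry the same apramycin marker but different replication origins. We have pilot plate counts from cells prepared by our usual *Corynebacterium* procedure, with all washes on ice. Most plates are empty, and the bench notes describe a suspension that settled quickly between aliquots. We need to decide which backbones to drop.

No backbone will be dropped on the pilot counts, because poorly competent cells can make a working origin look useless. Rapid settling suggests aggregates, and washing this species on ice can cause aggregation and poor transformation.

We will therefore settle the preparation first. One culture will be divided between ice-cold and room-temperature washing, with three water washes and one in 10% glycerol. Both portions will be examined microscopically, adjusted to equal density, chilled for the same time and pulsed with one plasmid, preferably one known to work in this host. We will repeat this on independent cultures, since support for warmer washing comes from a single strain and does not prove that aggregation causes the losses.

Backbones will then be compared within shared batches, washed at room temperature if that improves dispersion and yield. The outcome will be colonies / (micrograms of DNA × fraction plated). Each batch must have a blank no-DNA plate. Resistant colonies will be verified by PCR, with negatives retested. A backbone will be rejected only if it repeatedly fails in batches that another plasmid transforms.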